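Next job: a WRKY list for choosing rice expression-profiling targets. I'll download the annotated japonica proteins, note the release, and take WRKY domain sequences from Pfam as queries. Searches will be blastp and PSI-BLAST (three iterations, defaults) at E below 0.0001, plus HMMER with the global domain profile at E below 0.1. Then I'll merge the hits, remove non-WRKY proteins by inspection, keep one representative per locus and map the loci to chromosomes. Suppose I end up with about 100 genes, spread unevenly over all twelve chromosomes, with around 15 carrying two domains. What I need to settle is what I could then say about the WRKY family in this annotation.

I'm first asking what these searches assume. They work best on well-predicted proteins with a conserved, reasonably long domain of ordinary composition. The WRKY domain fits: it has about 60 residues, a distinctive heptapeptide and a zinc finger, and plant sequences are well represented in its profile. Rice does have variants such as WRKYGEK and WRKYGKK, but one substitution leaves ample signal across the rest of the domain.

The global profile also assumes a complete domain, so I could lose truncated gene models. However, blastp and PSI-BLAST align locally and should recover most of those. Genes absent from the annotation remain invisible, but my claim is about this annotation, so that only sets its scope.

In the other direction, the permissive HMMER threshold and PSI-BLAST drift could admit unrelated proteins, including transposon-derived zinc fingers, which are plentiful in rice. To distort the picture, dozens would have to survive inspection. That is unlikely when I can check both the heptapeptide and the zinc ligands, and keeping one representative per locus prevents inflation by isoforms.

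I could therefore say that this japonica release contains about 100 WRKY genes, unevenly distributed over all twelve chromosomes, with roughly 15 encoding two domains and the rest one. That is a plausible, near-complete inventory of the annotated family and a sound basis for choosing profiling targets. A few entries may change between releases, and the list alone would not establish expression, function or the evolutionary cause of the clustering.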